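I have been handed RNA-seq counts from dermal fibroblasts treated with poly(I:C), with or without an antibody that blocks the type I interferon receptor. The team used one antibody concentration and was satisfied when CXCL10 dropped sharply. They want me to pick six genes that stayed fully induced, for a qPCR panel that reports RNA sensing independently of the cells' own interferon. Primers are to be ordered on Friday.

My shortlist could end up favoring the genes most sensitive to interferon. Whatever signal escapes the antibody might saturate them even while CXCL10 falls tenfold.

So I first need an interferon dilution series at our harvest time, extended until each candidate reaches baseline. Then I'll take a fully inducing dose that covers plausible endogenous exposure and raise the antibody, within nontoxic limits, until the candidates themselves return near baseline. We'll repeat poly(I:C) at that concentration alongside this control. Any interferon-responsive candidate whose blockade I cannot demonstrate stays off the panel as unresolved.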